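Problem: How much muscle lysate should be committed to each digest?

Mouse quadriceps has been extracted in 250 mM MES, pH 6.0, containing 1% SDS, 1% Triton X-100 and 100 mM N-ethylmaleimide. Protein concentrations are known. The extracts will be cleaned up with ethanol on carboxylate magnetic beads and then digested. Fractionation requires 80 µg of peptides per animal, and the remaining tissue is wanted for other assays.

Solution: Allow about 200 µg per animal, and load it without neutralizing. This cleanup, SP3, should capture roughly 90% or more from such extracts, even with N-ethylmaleimide present. Budgeting for severe charge repulsion wastes tissue, because ethanol deposits denatured protein on the beads despite their like charges.

Required input equals peptide needed divided by overall yield. Washing, digestion and elution can bring that yield to about half, so 80 µg calls for 160 µg plus a margin. Confirm with one spare aliquot, measuring unbound protein and peptide yield separately.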